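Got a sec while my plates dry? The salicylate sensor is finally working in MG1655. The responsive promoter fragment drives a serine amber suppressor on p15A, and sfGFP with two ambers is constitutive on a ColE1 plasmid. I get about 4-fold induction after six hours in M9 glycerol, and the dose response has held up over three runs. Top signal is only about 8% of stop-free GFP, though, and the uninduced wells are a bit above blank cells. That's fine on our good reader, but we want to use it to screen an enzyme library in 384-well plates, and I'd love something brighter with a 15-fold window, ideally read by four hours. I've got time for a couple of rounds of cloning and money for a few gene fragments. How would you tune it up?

I'd raise induced suppression, put GFP under salicylate control too, and keep both ambers. Your 8% implies roughly 28% readthrough per site, and a single amber would be brighter but probably narrow the window. Subtract blank cells if you haven't, since autofluorescence may be hiding a better ratio.

1. Add 0.2% casamino acids and induce exponentially growing cells to bring the signal forward. Recheck background at four hours.
2. In round one, order two or three tRNA cassettes with different natural precursor flanks and a terminator, since poor processing can limit output. If your promoter adds operator RNA to the 5′ end, give one a hammerhead ribozyme that cuts it off immediately before the tRNA's first nucleotide. Include a version driven by NahR and its sal promoter if you're relying on native MarR.
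3. In parallel, move GFP to the salicylate promoter, so that regulating both transcription and readthrough widens the window. Put the ambers at permissive sites near the N terminus, each followed by A, which generally favours suppression. Cross the old and new reporters with your tRNA plasmids by cotransformation.
4. In round two, adjust the winner. If it's bright but leaky, add a third amber. If it's tight but dim, strengthen the GFP ribosome binding site.

If that falls short, put the ambers in weakly expressed T7 RNA polymerase driving stop-free GFP, though this amplifies leak too.

Compare candidates in 384-well plates on the screening reader, at the salicylate levels your enzymes should produce. Include substrate-only wells to catch contaminating salicylate. A Z-prime above 0.5 is good enough to screen, even below 15-fold.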